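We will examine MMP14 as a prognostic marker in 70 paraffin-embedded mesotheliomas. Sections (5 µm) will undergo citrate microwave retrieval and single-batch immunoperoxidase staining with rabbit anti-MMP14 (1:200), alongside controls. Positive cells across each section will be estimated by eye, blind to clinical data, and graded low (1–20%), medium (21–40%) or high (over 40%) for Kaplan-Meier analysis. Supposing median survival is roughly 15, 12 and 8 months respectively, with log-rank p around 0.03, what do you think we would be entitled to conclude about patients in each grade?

An MMP14 molecule keeps being internalised and cleaved while the excised tissue waits, until formalin locks it in place. It then sits in wax until hot citrate exposes its epitope. Uneven fixation could weaken staining, but it would have to track survival to bias the trend systematically, and nothing here suggests that. Single-batch staining gives every section the same treatment thereafter.

Once stained, the cell is judged by eye, and another scorer might move a tumour near 20% or 40% into the adjacent grade. Swapping low and high requires a disagreement of over 20 points, which should be uncommon. Because scoring is blind, such errors would tend to blur a survival difference rather than create one.

You could therefore conclude that higher MMP14 grade is associated with shorter survival in this cohort, with about half of the low, medium and high groups surviving beyond 15, 12 and 8 months respectively. With perhaps 23 patients per grade, those medians are imprecise and individual survival will overlap widely, so they cannot forecast one patient's course. The overall p of 0.03 does not show that every pair of grades differs, particularly low and medium, and claiming independent prognostic value would require adjustment for histological subtype and stage.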